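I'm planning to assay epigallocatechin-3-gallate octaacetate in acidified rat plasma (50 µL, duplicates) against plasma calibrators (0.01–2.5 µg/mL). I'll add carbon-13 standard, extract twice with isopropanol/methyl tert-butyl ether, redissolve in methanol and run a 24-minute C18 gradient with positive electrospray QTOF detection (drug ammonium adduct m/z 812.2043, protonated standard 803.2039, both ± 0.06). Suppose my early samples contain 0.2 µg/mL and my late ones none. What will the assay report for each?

Your early concentration is twenty times the lowest calibrator and well below the highest, so it sits comfortably in range. Acidification limits ester hydrolysis, and the labelled standard corrects for extraction losses and most ion suppression.

Could a plasma compound pass for the drug or standard? The ±0.06 window is fairly generous, and plasma has many phospholipids near m/z 800. Those are hydrogen-rich, however, and appear at roughly 0.5 to 0.7 above the nominal mass, whereas your oxygen-rich ions sit at 0.2. That gap is several times your window and easily resolved by a QTOF. An interferent would need this unusual mass and would also have to survive extraction and coelute on your gradient. That is unlikely, and a common plasma component would be evident in your plasma calibrators.

The early samples should read close to 0.2 µg/mL, within roughly 15%. The late samples should show a normal internal standard peak and no drug peak, and be reported as not detected, below the lowest calibrator of 0.01 µg/mL.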